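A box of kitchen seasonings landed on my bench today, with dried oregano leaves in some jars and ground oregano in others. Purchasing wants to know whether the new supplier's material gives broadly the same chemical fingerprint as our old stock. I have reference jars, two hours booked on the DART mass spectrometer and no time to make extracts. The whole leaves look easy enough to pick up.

Being easy to grip won't stop a leaf scorching and flaking into the inlet, so both forms need containing. I'll fold 7 cm filter papers twice into cones, load each tip with 10 mg of leaf or 20 mg of powder, and clamp them closed with the tip on the gas axis. Desorbed compounds cross the paper while solids stay behind. I'll try 30 seconds of helium, at 350 °C for leaves and 200 °C for powder, comparing like with like. Empty cones will reveal background and carryover. Minor peaks may weaken.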